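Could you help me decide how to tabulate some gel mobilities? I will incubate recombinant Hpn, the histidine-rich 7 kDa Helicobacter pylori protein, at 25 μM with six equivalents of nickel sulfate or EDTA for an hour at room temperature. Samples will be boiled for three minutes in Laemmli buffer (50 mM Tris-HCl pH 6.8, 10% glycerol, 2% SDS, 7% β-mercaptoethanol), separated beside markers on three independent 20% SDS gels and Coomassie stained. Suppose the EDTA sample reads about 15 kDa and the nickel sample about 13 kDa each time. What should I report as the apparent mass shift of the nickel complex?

The main thing to consider is whether nickel survives sample preparation. Boiling in SDS with roughly 1 M mercaptoethanol would strip many metalloproteins. However, nearly half of Hpn's residues are histidines, and such clusters can bind nickel without a folded structure. More tellingly, if stripping returned both samples to the same state, they would run together. A repeatable separation argues against that, although some nickel may be lost. Complete stripping would explain your result only if nickel had also left a lasting change, such as cleavage, which is unlikely after an hour at room temperature.

Both bands also run at about twice the sequence mass. That is unsurprising for such an unusual composition and does not establish a dimer. Six nickel ions would add only about 0.35 kDa, so the faster migration most likely reflects altered compactness, charge or SDS binding.

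Report an apparent shift of about −2 kDa, or −13%, for nickel-treated relative to EDTA-treated Hpn. Tabulate the 15 and 13 kDa values, calculate the difference within each gel, and give its mean and spread. Label it as apparent mass on 20% SDS-PAGE, noting that it measures mobility and does not give nickel stoichiometry.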